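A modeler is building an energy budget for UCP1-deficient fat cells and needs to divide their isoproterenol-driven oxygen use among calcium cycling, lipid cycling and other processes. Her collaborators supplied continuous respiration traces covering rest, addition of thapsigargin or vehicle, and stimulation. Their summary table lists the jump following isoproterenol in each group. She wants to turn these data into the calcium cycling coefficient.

Each trace passes from rest, B, through a post-drug level, D, to a peak, P. Hence the tabulated jump is P − D = (P − B) − (D − B).

Thapsigargin can increase D without changing P. Every unit of that increase is deducted from the jump and would enter the budget as calcium cycling, although stimulated respiration never fell.

Restoring the deducted term gives, from group means:

f = 1 − (P − B)drug / (P − B)vehicle.

Recalculate from the traces and use f as a provisional coefficient, once toxicity is excluded. If f is near zero, these data justify no calcium cycling allocation.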